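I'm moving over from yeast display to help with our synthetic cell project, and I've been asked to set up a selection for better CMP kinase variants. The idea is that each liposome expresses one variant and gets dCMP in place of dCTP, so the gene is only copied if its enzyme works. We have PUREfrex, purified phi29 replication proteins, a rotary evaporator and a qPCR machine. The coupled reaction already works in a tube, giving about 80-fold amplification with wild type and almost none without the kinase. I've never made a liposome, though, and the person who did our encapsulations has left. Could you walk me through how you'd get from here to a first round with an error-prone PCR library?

I'd use film swelling, practising with GFP first. Rotavap 5 mg lipid in chloroform (35:25.2:8.4:1.4:30 mol% DOPC, DOPE, DOPG, cardiolipin and cholesterol) onto 1.5 g small glass beads, then desiccate overnight. Cholesterol should reduce dCTP leakage, which lets dead variants in neighbouring liposomes replicate.

Swell 10 to 20 mg beads in 20 µL reaction on ice for two hours, tumbling occasionally, then freeze-thaw once. Start near 10 pM template so most small vesicles hold at most one gene. Add DNase I outside and incubate overnight at 30 °C. Heat-inactivate the DNase and compare with time zero by qPCR, expecting below 80-fold. If loading is poor, try emulsion transfer.

Encapsulate distinctly tagged wild-type and dead templates separately, then incubate alone and mixed 1:1 after thawing. Extra dead-template amplification in the mixture indicates cross-feeding. If substantial, dilute or scavenge the escaped nucleotide.

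Next, select a 1:10 wild-type-to-dead DNA mixture. Once it reliably enriches severalfold, run your library with one to three mutations per gene and recover by PCR, preserving both phi29 origins and using phosphorylated primers. Plan several rounds.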